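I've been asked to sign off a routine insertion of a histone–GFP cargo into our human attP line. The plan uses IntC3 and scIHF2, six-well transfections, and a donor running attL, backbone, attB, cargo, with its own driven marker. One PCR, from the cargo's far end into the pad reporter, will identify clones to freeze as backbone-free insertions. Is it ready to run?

I notice that we'd be inferring a whole structure from one of its ends, although the starting material can react in several ways. Different paths can leave the same end, and then a positive result seems to confirm whichever path one had in mind.

So which paths give this band? A cargo circle that has lost its backbone would. But if I open the intact donor at attL and read round, I get pad promoter, attP, backbone, unused attB, cargo, attL, reporter. That gives it too. We could freeze clones labelled backbone-free with all the bacterial DNA still inside.

Worse, that second map ought to be my default. Offered attB and attL together, IntC3 usually joins the pad to attL and inserts everything. The observation is based on few clones and has no known cause, so I'll test for each route.

The plan needs amending first. I'll add a promoter–backbone PCR for attL entry, a promoter–cargo PCR for the two alternatives, and a backbone–reporter PCR to distinguish whole-plasmid attB entry. Positives will be subcloned, sequenced at both junctions and checked for copy number by Southern blot. If the backbone really must go, I'll have the donor rebuilt with FRT sites around it, and verify Flp excision separately.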